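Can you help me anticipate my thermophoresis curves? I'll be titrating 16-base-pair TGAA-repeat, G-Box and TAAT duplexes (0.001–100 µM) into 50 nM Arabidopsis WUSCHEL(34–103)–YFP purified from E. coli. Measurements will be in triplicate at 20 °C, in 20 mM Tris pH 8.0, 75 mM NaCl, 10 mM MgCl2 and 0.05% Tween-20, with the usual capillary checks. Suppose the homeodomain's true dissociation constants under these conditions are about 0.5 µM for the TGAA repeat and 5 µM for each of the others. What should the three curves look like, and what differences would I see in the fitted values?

I'll start with the label, since any DNA binding by YFP would be credited to the homeodomain. To shift a 5 µM constant appreciably, YFP would need its own affinity in the tens of micromolar or tighter. It is a compact barrel with a net negative charge at pH 8 and no DNA recognition surface, so that is unlikely, and a sequence preference is less likely still. Chloride can quench YFP, but the roughly 0.1 M present is the same in every capillary, and pH 8 limits the effect.

Next I wonder about magnesium, which also binds DNA. At 100 µM duplex I have about 3 mM phosphate, enough to take up at most about 1.5 mM of the 10 mM magnesium. That is a modest change confined to the highest points, and screening by magnesium and NaCl is already included in your constants. Both salts also help keep 16-base-pair duplexes annealed at 20 °C.

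That leaves handling. Laser heating by a few degrees lowers the pH of Tris by roughly 0.1, equally across the series. Glass could adsorb a basic homeodomain, but the capillary checks would reveal that, and Tween suppresses it while being too mild to unfold either domain. None of these should distort the comparison.

I therefore expect three sigmoidal curves against log DNA concentration, rising when plotted as fraction bound, although raw amplitudes and directions may differ. TGAA should go from about 10% bound at 0.05 µM through half at 0.5 µM to 90% at 5 µM, with a clear plateau. Depletion by 50 nM protein moves that midpoint only about 5%. G-Box and TAAT should nearly overlap one decade to the right, reaching about 95% at 100 µM, so their plateaus will be slightly less well defined. The fits should give about 0.5, 5 and 5 µM, a tenfold preference for TGAA with no meaningful difference between the other two.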